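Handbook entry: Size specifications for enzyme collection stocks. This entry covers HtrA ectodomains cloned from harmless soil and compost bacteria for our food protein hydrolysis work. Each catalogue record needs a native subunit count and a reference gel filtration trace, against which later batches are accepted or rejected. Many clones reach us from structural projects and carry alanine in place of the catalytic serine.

A sizing trace describes the exact variant injected, and an inactivated HtrA can run as a hexamer when its parent is a monomer. This is known from one enzyme, so check each accession.

1. Prepare the wild type with the mutant's tag and boundaries. This step matters most, because removing bound peptides from a mutant cannot undo the substitution.
2. Purify both under native conditions and save all peaks. Inactivation is often unnecessary, and late fractions may contain the relevant species.
3. Require a full-length SDS-PAGE band and β-casein digestion from the wild type, to distinguish healthy monomers from damaged protein.
4. Compare the pair without substrate at 10, 50 and 200 µM and from pH 6 to 9, since concentration and acidity can shift assembly.
5. Calculate apparent mass over sequence mass, using multi-angle light scattering for unclear values, because flexible proteins look large.
6. Base the specification on the wild type, listing mutant-only peaks separately. Never reject a batch merely for lacking trimers, as Gram-positive ectodomains can be monomeric.
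7. Write "soluble ectodomain" on the record, because the membrane-anchored enzyme may assemble differently.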